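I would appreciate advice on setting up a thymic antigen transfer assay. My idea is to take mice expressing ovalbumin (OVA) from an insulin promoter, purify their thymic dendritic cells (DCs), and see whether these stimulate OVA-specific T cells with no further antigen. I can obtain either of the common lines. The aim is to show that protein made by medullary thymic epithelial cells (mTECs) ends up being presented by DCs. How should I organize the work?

A quick positive result could lead you to report transfer when the DCs might have made the OVA themselves. Mature mTECs, cDC1 and cDC2 all stimulate OT-I cells, whether they come from RIP-OVAhi or RIP-mOVA. Yet ordinary RT-qPCR detects Ova only in mature mTECs in RIP-OVAhi, and in multiple medullary antigen-presenting subsets in RIP-mOVA. The T-cell assay hides that difference, so begin with RNA in whichever line you order.

First, sort mature, MHC-II-high mTECs, your DC subsets and any other cells whose presentation you want to interpret.

Second, run ordinary Ova RT-qPCR on them all. Include nontransgenic samples and reactions lacking reverse transcriptase, and measure an epithelial transcript to judge whether mTECs have slipped into the other tubes.

Third, if mature mTECs are the only positives and the controls are clean, move straight to presentation. You need no strand analysis. Transcript-negative DCs that stimulate T cells have acquired OVA, although proving that it came from mTECs takes further work.

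Fourth, if DCs give more signal than stray epithelium accounts for, try strand-specific RT-qPCR in both orientations, with a no-primer reverse transcription control. The extra RNA is possibly antisense, which yields no OVA and which the ordinary assay cannot distinguish from message. Also use in situ hybridization with cell markers to see which cells hold sense Ova.

Are those follow-up tests certain to give you an answer? No. They address the right question, but they have not been shown to resolve the RIP-mOVA signal. Even the sparse medullary pattern of sense Ova in that line, which fits mature mTECs, does not eliminate expression by DCs.

If a secreted antigen fits your question, choose RIP-OVAhi and confirm its pattern in your own sorts. If you need the membrane-bound OVA of RIP-mOVA, hold back the transfer claim for transcript-positive DCs until you have excluded sense expression.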